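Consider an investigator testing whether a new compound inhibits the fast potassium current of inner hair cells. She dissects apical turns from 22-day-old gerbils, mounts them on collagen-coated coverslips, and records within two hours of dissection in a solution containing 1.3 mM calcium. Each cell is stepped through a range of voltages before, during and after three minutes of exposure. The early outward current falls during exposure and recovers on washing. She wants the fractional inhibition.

Millimolar calcium becomes a concern when such tissue is kept for days. It closes most resting transducer channels and so withdraws a depolarising current that sustains maturity. Cultured gerbil cells stay recordable for at least eight days, yet lose their fast BK current by roughly day 5 and acquire about 100 pA of the immature inward rectifier I_K1 by day 8. Those figures are approximate. Long cultures benefit from lowering free calcium to about 40 µM.

These cells, however, were in the animal two hours earlier. They have had no time to regress, so the usual comparison within each cell is correct, and the solution needs no alteration.

1. Hold the cell at −84 mV and repeat a step to about −25 mV until the baseline is steady. Monitor and compensate series resistance, since currents of several nanoamperes can cause appreciable voltage errors.
2. Subtract linear leak, estimated over a range with little voltage-dependent current.
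3. Average the current 0.7–1 ms after step onset. BK channels have opened by then, while the delayed rectifier contributes little.
4. Repeat the measurement once the compound's effect has settled, and again after washing.
5. Calculate fractional inhibition as 1 − I_drug/I_baseline for each cell. Use the washout value to check for rundown.
6. To assess selectivity, subtract the early current from the current at about 160 ms at the same voltage. This gives the slow delayed rectifier, whose inhibition is calculated in the same way.
7. Apply vehicle alone on the same schedule, and report the mean inhibition with its confidence interval and the numbers of cells and animals.

A reversible fall in early current that vehicle does not reproduce can be reported as acute inhibition of the fast BK current.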